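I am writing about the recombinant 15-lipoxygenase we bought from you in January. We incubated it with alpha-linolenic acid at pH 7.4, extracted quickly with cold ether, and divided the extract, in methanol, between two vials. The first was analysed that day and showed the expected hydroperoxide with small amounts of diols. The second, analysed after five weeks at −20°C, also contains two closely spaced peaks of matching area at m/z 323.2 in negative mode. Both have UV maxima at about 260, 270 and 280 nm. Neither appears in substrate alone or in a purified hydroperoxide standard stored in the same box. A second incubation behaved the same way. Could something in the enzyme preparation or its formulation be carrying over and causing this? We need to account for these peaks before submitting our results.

The likeliest explanation is that your enzyme made a leukotriene A-type epoxide, which reacted with methanol in storage. Although leukotriene A4 hydrolyses within seconds, the 15,16-epoxytriene from alpha-linolenic acid can apparently survive incubation and ether extraction. Methanol then slowly opens it to two 9-methoxy-16-hydroxy epimers. The UV maxima indicate a conjugated triene, m/z 323.2 fits methoxy-hydroxy products, and equal areas suggest epimers formed nonenzymatically. Hydrolysis of that epoxide would also give diols. Carryover is less likely, since little protein enters ether and additives would hardly give this pattern.

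To check, split a fresh extract between methanol, deuterated methanol and acetonitrile. Mildly acidify a portion of each with acetic acid to speed opening of the epoxide. The pair should appear at 323.2 in methanol, move to 326.2 in deuterated methanol and be absent in acetonitrile. Run boiled enzyme and an enzyme ultrafiltrate alongside, each spiked with hydroperoxide, to test the formulation.

If there is no shift, obtain accurate mass and MS/MS data on the stored sample. Methanol adducts should give 323.223, whereas further oxidation products would give 323.186.

If confirmed, report the peaks as methanol storage artifacts supporting an epoxide intermediate, and add them to the hydrolysis diols when estimating epoxide formation. For future profiles, analyse promptly or store at −80°C in dry acetonitrile under argon. Stability there is uncertain, so compare fresh and stored aliquots.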